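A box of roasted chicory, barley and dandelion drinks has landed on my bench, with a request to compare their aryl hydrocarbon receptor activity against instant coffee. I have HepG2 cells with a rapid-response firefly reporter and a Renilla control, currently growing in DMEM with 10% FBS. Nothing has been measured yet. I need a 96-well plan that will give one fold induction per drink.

My biggest decision is what to dilute the drinks in. Growth medium is handy, but DMEM kept away from light can still lift this kind of reporter two or three hundredfold above PBS. I cannot count on FBS to quiet it, since its effect swings from partial to almost total. Weak drinks would disappear into that background.

So I will seed today, rinse tomorrow, and expose for four hours at 37°C in warm PBS without calcium or magnesium. Drinks start at 10% by volume, subject to a pilot for toxicity and saturation. Matched vehicle, a known agonist and each drink get triplicates, both with and without the antagonist CH-223191 at 10 µM. After checking for lifted cells, I will lyse and calculate firefly over Renilla, divided by the corresponding vehicle mean.

One number per drink will not be enough, because pure adult human serum can reverse the PBS order. I will run both and report two columns, confirming hits by CYP1A1 mRNA. With so little replication behind this advice, I will also track our own vehicle baselines, medium included, over several days.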